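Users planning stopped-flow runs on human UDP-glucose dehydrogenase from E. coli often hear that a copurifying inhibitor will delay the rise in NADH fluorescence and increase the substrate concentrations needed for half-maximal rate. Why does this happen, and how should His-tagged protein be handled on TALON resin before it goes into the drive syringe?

Bound UDP-4-keto-xylose holds the hexamer inactive, which produces the delay. It competes with UDP-glucose, approximately doubling that apparent Km. The much larger NAD+ shift probably arises because activating inhibited hexamers requires more NAD+.

1. Complete the usual column washes. These clear other contaminants but leave the inhibitor.
2. Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, which releases it. Exclude glycerol, because it lowers the pH by complexing borate.
3. Wait out the 260 nm peak, which marks the departing nucleotide.
4. Elute, dialyze away the imidazole and load only this stripped enzyme into the instrument.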